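A default protocol sits near the optimum for some samples and far from it for others, and the latter get judged too harshly.

In plant culture, some eggplant varieties appear unable to make embryos from pollen, because their anthers form only callus, a disorganised mass, on the routine medium. A weaker medium with less sugar and different hormones lets them do it. Why remains unknown.

In sensor development, a DNA strand that reports a small molecule by refolding may be rejected after screening at one temperature. Warmer or cooler, it can work, probably because temperature alters its unbound shape. Each field risks discarding good material over a default.

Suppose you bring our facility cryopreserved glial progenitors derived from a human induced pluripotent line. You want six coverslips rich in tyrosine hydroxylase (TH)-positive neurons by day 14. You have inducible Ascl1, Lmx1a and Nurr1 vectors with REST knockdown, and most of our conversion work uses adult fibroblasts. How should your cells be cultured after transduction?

Your cells are the unfamiliar variety or strand, and the tempting default is the standard recipe also used on fibroblasts, NDiff227 with CHIR99021, SMAD inhibitors and valproate. It gives glial progenitors about a twelfth of their attainable TH efficiency, so your line could be wrongly abandoned. Unlike temperature, medium isn't a single dial, and both base and supplements need changing.

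We recommend glial medium with 2 µg/mL doxycycline from the day after transduction, then B27/Neurobasal from day 3. Continue doxycycline, and add 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. Exclude the entire cocktail, even though CHIR99021 helps our fibroblast users. Because the ranking among the best media is uncertain, pilot a new line by crossing bases with full cocktail, no CHIR99021 and no cocktail. Choose by TH-positive cells per well, with cocktail-free B27/Neurobasal as the expected front-runner.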